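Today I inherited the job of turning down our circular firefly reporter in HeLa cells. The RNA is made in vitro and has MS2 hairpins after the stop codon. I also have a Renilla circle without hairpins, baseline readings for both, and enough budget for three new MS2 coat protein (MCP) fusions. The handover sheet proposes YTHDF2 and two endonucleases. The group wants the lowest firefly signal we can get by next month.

That shortlist seems to be based on what could attack an RNA without ends. I should choose by measured repression instead. CNOT7 and DCP1A can each take away around nine tenths of a synthetic circle's output when tethered. Catalysis would not predict this, since CNOT7 represses even when inactivated, while DCP2, which actually removes caps, is a poor bet.

I will order CNOT7 and DCP1A, and keep YTHDF2 third. I expect it to be much weaker, though that expectation comes from circles spliced in cells.

I need capped, tailed effector mRNAs and RNase R-treated circles checked by electrophoresis. Each well of a 96-well plate gets 20,000 cells, followed a day later by 100 ng of RNA at 6:1:1 effector to firefly to Renilla. My 48-hour score is firefly/Renilla with effector divided by firefly/Renilla with Flag-MCP, and I hope for 0.1 or less.

The supporting evidence is slim, so I will replicate, include hairpin-free firefly, and watch raw Renilla. I cannot claim degradation without junction-spanning RT-qPCR.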